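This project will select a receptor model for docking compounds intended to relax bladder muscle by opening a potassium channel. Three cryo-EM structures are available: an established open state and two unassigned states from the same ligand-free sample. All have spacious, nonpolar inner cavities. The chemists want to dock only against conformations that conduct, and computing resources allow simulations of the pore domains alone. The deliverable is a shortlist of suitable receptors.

Receptors will be classified only after unrestrained relaxation. Fixing the backbone can prevent the slight inward helix motion that dries a cavity, so a closed state could pass as open and send the docking campaign after the wrong target.

Each pore will be minimized and hydrated for 50 ns under backbone restraints. We will then lift all protein position restraints for at least 200 ns at zero voltage, extending until cavity water and pore geometry are steady. Six unrestrained 1 µs replicas will follow at 300 mV in 1 M KCl. Current will be I = Ne/t, where N is net crossings, e is the elementary charge and t is time.

A candidate will be excluded if both hydration and current fall well below those of the identically treated open state. Partial drying counts, since a blocked cavity can retain around half of bulk water density or more. Compaction must be modest, reproducible and absent from the control, with subunits still assembled.

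The chemists will receive deposited and relaxed coordinates separately. These assignments may not settle gating at the selectivity filter.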